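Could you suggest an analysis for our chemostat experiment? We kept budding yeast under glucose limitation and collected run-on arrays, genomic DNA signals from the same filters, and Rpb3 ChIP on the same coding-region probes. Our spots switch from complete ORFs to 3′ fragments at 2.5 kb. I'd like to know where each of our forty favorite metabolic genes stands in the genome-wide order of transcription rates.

Let your Rpb3 data decide how much dependence on gene length to keep. DNA-normalized run-on usually slopes downward more sharply than ChIP, pushing long genes unfairly down the order. Merely aligning the probe sets at 2.5 kb preserves that error.

Normalize and average your run-on/DNA ratios, without dividing by length. Across all shared genes, standardize each assay's log2 values to z-scores, noting the run-on log2 mean m and standard deviation s.

Now fit four lowess curves of z against ORF length, one per assay on either side of 2.5 kb. Use a 20% span, broadening it if they wobble. For each gene, read off d, the run-on curve minus the Rpb3 curve at its length in its probe set. Its rate is 2^[(run-on z − d) × s + m]. If d is negligible throughout, leave the data alone.

Check that the resulting trend matches Rpb3 across the boundary, then rank everything and locate your forty genes. This takes ChIP's trend on trust, so also see whether agreement with H3K36me3 improves.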